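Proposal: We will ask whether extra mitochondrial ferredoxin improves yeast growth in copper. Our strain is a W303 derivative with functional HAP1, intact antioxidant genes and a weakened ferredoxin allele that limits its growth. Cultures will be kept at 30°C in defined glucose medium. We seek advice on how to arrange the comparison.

Review: Copper binding by rich broth would be the usual objection, but your medium is defined. I paused longer over the host, because adding capacity achieves little where there is plenty already. Improved fungal secretors can likewise resemble their parent when young, probably because secretion is still light. Indeed, extra ferredoxin protects Hap1-defective BY4741 from copper but gives no detectable protection to ordinary W303, which may have a reserve.

Such masking requires that the cells already have enough ferredoxin activity. Yours do not, since their allele limits growth, so a straightforward comparison in this strain will do. Express normal ferredoxin from pCM190 without doxycycline, and choose a copper dose that slows empty-vector cells without stopping them. Compare growth rates with and without copper in three independent experiments.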